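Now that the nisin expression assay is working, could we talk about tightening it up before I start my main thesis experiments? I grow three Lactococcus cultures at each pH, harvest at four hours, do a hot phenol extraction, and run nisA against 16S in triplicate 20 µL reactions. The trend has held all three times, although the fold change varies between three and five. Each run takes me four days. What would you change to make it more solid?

I'd change the normalization first, though three- to fivefold is a spread of only 0.7 cycles. 16S is very abundant and tracks growth rate, which pH affects. Test tuf, gyrA and recA on your existing cDNA, and use the geometric mean of the steadiest two.

Nisin expression also depends on growth phase, so harvest at a matched OD, and record the final pH because Lactococcus acidifies its medium. One time course will show whether pH changes the level or just the timing. Include the other nis genes and nisin per cell, since genes in one cluster can respond differently. If they track nisA, it can be your sole marker. Otherwise, report each separately.

Keep the hot phenol, with DNase treatment, no-RT controls and primer efficiencies of 90 to 110%. Do your statistics on ΔCq values, with cultures as replicates and run as a block. Freezing pellets and extracting in batches should save you some days.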